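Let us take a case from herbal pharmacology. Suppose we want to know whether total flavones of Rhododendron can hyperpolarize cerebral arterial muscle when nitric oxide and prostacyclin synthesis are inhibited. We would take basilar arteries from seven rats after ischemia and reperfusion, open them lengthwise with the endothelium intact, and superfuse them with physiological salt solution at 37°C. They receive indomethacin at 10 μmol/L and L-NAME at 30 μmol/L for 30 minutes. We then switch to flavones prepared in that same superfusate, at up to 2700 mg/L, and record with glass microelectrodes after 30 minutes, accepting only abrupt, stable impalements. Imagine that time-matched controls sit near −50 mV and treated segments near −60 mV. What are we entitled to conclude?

Your comparison depends on what else changes when you switch solutions. A delivery solvent could itself hyperpolarize the muscle, but you prepare the flavones in the same superfusate, so there is no extra vehicle to blame and the inhibitors remain present. The time-matched controls also cover drift and the shared ischemic history.

What does not automatically cancel is the bulk of the extract. At 2700 mg/L, compounds of roughly 300 to 600 g/mol add roughly 5 to 9 mOsm, only a few percent of the total and unlikely to produce 10 mV. A substantial pH shift or potassium contamination could matter, but the solution is buffered, and you would need several millimolar extra potassium, which is a lot for a purified flavone fraction. An electrode offset from the extract should largely cancel, because you measure the abrupt step from the same bath into the cell.

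You should also allow that 30 μmol/L L-NAME may leave some nitric oxide synthesis. That residue would have to drive most of a 10 mV response despite pretreatment and continued inhibition, which is unlikely, although you should say "inhibited" rather than "abolished".

You are entitled to conclude that the flavones, at the concentration tested, hyperpolarize smooth muscle in post-ischemic rat basilar arteries by about 10 mV while nitric oxide and prostacyclin synthesis are inhibited. This is consistent with an endothelium-derived hyperpolarizing response, but also with direct action on the muscle, and you would need denuded segments to separate them. It does not identify a mediator or establish an effect at concentrations reached in vivo.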